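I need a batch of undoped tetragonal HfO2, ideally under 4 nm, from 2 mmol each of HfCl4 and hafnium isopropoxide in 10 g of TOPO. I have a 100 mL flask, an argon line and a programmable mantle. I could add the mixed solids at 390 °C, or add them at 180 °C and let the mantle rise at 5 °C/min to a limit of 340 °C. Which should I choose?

The second sounds gentler, and my instinct says that cooler means smaller. But these options also differ in which temperatures the reactants visit. An upper limit gives no protection against something that happens below it, and a slow ascent gives any such process time to shape the product.

For this mixture, the troublesome stretch is probably 200 to 340 °C, where newly formed crystals tend to extend in one direction. Whatever the explanation, the programmed run makes monoclinic rods about 8 nm long. By being cautious I would miss both the phase and the size.

Dropping the solids into TOPO already at 340–390 °C makes tetragonal dots. I couldn't have deduced it, but the hot end keeps that phase and gives slightly smaller particles, a little under 4 nm, so 390 °C suits me.

I'll blend the powders in the glovebox and seal them in a vessel that fits the flask. Once the degassed TOPO is at 390 °C, they go in together against flowing argon, with the stirrer running fast, a shield up and the vapours vented into the hood. I'll try two hours, then confirm the phase by diffraction and the size by low-dose TEM.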